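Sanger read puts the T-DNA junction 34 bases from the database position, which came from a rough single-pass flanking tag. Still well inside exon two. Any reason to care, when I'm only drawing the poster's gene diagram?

No. A 34-base discrepancy is unsurprising for a single-pass flanking tag, and the insertion is in exon two either way. Draw the triangle at your Sanger position, and use that coordinate if you label it.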